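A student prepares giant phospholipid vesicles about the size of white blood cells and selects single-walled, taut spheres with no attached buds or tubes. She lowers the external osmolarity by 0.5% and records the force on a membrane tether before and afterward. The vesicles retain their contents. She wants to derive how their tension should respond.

Water entry increases volume, so spherical geometry requires A/A₀ = (V/V₀)^(2/3). In folded cells, unfolding can supply that area at nearly constant tension, although laboratories report mixed results. These vesicles start taut, so the bilayer must stretch and the usual prediction holds.

A volume gain near 0.5% demands roughly 0.3% more area. Multiplying this strain by the stretching modulus gives the approximate tension rise. Since tether force F gives T = F²/(8π²κ), constant bending rigidity κ implies T/T₀ = (F/F₀)². Check that the recorded forces give a ratio above one.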